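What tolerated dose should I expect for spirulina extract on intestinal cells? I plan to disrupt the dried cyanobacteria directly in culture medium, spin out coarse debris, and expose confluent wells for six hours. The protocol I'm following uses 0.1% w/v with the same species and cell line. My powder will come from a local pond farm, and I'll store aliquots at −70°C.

Solvent toxicity is the standard concern with extracts, but you're using only medium. The weak point is borrowing a number from someone else's supply, because goods sold under one name can differ in everything that isn't declared. Green tea extract, for example, can make margarine unexpectedly acidic, possibly through acid added by its supplier.

Spirulina grows in a salty, alkaline liquid, and your farm may leave more or less of it on the biomass. You could see damage well below 0.1% and wrongly blame the organism, so I wouldn't predict a figure.

Dried microalgae can owe much of their apparent toxicity to washable material, possibly growth salts. Treat that as a suspicion for your powder and test it. Wash twice at 10% w/v in isotonic medium, pelleting gently, before breaking the cells. Compare washed and unwashed extracts in tenfold steps from 1% to 0.0001%, and test the washes too. If residue matters, the washes should be toxic and the washed extract better tolerated.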